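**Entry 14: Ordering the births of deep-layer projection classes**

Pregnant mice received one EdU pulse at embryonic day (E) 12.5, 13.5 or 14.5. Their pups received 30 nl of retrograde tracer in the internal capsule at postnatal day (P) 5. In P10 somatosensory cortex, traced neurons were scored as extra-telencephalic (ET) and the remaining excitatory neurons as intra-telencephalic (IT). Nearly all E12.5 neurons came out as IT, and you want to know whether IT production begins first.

**Likely cause:** Small capsule injections mainly label E13.5-born neurons and miss the E12.5 cohort. That cohort also lacks callosal labeling, so counting it as IT can reverse the apparent birth order.

**Remedy:** Identify IT neurons positively in new pups, using the callosal axons that many of them hold only temporarily.

1. At P5, before major pruning, saturate the corpus callosum with 0.5% fluorescent cholera toxin B. Inject 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Spread about 460 nl per site over depths of 1.05–1.35 mm, no faster than 9 nl per second.
2. In pilots, confirm confinement to the tract after two hours.
3. Examine the opposite hemisphere at P10. Reject brains unless most upper-layer and layer 5A neurons, and roughly 30% in layers 5B and 6, are labeled.
4. For each layer and pulse, divide tracer-positive EdU neurons by all excitatory EdU neurons.

Expect traced ET births to peak at E13.5, with much deep-layer IT production following at E14.5. Report cells that neither route labels separately. Their identity is unsettled, so stain for TLE4.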